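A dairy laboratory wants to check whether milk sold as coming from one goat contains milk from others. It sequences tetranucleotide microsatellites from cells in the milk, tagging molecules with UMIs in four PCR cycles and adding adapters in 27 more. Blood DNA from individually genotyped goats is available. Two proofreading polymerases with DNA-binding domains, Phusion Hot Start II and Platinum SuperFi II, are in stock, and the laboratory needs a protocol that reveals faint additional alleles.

The procedure follows from the history of a read. While a repeat is being copied, the strands can realign out of register, usually producing a copy one unit short. This n−1 stutter can resemble another goat's allele. Fidelity ratings describe base substitutions, so choosing the best rating does not settle the matter. A binding domain is no reliable guide either.

Let b be the fraction of reads that inherit a slip from barcoding, and a the fraction that acquire one during adapter PCR. When both are small, raw stutter is approximately b + a. Each term depends on slippage per copy under that reaction's conditions, so cycle counts alone cannot tell us which is larger. In fact, the barcoding enzyme can have the greater effect even on raw reads.

Now group the reads by UMI. A late slip affects a minority of a family and is outvoted. A slip in the founding tagged copy is inherited throughout the family. Consensus therefore removes much of a while retaining founding errors. Expect stutter to fall roughly threefold, with the relative gap between barcoding enzymes intact. This sets the order of work.

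1. Choose the barcoding enzyme first, starting with Phusion. Provisionally expect twice as much stutter from SuperFi II.
2. Run both on the same single-goat DNAs with a fixed adapter enzyme, so that differences trace to barcoding.
3. Confirm that enough reads map to the loci at the low enzyme and primer concentrations used for tagging.
4. For each locus, calculate stutter = n−1 reads / all assigned reads. Treat n+1 and other errors likewise, then repeat on consensus families of at least three reads.
5. Examine wrong families. Absence of the true sequence points to barcoding.
6. Optimize the adapter enzyme, set thresholds, and remeasure after any enzyme or lot change.

The twofold gap is unexplained and has narrow support, so the goat controls must supply the working values.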